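A fly geneticist would naturally assume that if cholesterol gets hormone-deficient larvae through a moult, cholesterol was what they lacked. But a broadly weakened hormone pathway can manage that much, probably on leftover enzyme activity, and the larvae then stall.

I also read that bacterial spores engineered to glow often stay dark despite keeping the accompanying resistance marker. Nobody knows why, though glowing takes several more steps. Both readings award full success for clearing the first hurdle.

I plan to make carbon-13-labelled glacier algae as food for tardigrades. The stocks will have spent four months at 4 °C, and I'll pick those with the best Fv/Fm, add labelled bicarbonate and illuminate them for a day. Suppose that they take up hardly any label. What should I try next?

My ratio would be that first moult, or the resistance marker: evidence of potential, well short of carbon fixation. Trusting it, I might blame the bicarbonate and waste more isotope on idle cells.

Long-stored ice algae can read about 0.5, like active ones outdoors, without measurable electron transport. So I'll next run rapid light curves, with nine 20-second steps to a level that saturates fresh material. If they show nothing, I'll check the instrument with a filtered blank and active algae. Only stocks with measurable transport get more label. The rest go into my notebook as retaining variable fluorescence, with activity unestablished.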